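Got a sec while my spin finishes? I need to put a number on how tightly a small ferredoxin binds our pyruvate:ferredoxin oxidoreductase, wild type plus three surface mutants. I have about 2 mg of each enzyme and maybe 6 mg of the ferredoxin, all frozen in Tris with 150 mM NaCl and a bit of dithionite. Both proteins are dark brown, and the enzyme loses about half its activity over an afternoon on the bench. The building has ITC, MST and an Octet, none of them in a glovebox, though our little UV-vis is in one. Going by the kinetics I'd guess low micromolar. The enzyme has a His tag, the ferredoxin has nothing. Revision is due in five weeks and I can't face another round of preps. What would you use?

I'd use MST, with the capillaries filled and sealed in the glovebox. It suits low micromolar binding, takes only micrograms of enzyme, and keeps air exposure minimal. ITC would consume much of each enzyme in one titration, with oxidation heats muddying the result.

1. Desalt small aliquots in the box into anaerobic 50 mM HEPES pH 7.5, 150 mM NaCl and 0.05% Tween 20, keeping your usual TPP and magnesium. Remove all the dithionite, which can reduce the dye, and omit pyruvate and CoA to prevent turnover.
2. Label the His tag with RED-tris-NTA, aiming for about 50 nM enzyme and 25 nM dye in the capillary. The red channel largely avoids the clusters' absorbance.
3. Make 16 twofold ferredoxin dilutions from about 200 µM, in exactly the same buffer. At 20 µL per point, that costs roughly 0.1 mg per series for a 10 kDa protein.
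4. Seal the capillaries with wax and read them promptly. Test the seal beforehand with reduced methyl viologen, which loses its blue if air gets in.
5. Run the same titration against an unrelated labelled His-tagged protein or the control peptide, since concentrated brown ferredoxin could give a false curve.
6. Get wild type working first, then run three independent series per variant, checking activity on the leftover enzyme.

If wild type binds too weakly to saturate, drop to 50 mM NaCl for all four, as these contacts are usually electrostatic. Report any mutant that still doesn't plateau as a lower limit on Kd.

Give MST a week. If it misbehaves, try the Octet with enzyme on Ni-NTA sensors, fresh aliquots, reference sensors and steady-state fitting, though the small ferredoxin will give a modest signal and the plate is open to air. Your safest fallback is ferredoxin-dependent kinetics on the glovebox UV-vis, which compares the mutants well provided you report it as an apparent Km.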